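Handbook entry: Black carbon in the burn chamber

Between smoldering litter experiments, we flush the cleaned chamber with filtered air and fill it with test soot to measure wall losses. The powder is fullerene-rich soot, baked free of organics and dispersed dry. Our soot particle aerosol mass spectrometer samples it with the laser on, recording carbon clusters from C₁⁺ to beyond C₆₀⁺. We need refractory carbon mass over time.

1. Check for material that could char. In smoldering smoke, the laser probably turns organics into C₅⁺ and larger clusters, so only C₁⁺–C₄⁺ should count as black carbon there. This baked powder carries no organics, so its large clusters are real.

2. Sum all the carbon clusters as usual, because stopping at C₄⁺ would discard true signal.

3. Divide the nitrate-equivalent sum by the product of collection efficiency and relative ionization efficiency. Calibrate with the same powder and ions, so that the sensitivity matches what you counted.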